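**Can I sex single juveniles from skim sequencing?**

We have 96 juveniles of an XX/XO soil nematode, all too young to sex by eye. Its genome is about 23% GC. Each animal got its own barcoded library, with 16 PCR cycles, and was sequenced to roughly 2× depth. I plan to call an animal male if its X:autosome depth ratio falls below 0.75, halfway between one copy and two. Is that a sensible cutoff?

**Best answer**

Find out what known females give first, because they could all fall below that cutoff. PCR can under-represent very AT-rich fragments. In *Strongyloides ratti*, XX animals can give ratios around 0.68, a shortfall attributed to an X only about two percentage points lower in GC than the autosomes. Your rule would call every such female a male, however deeply you sequenced.

Compare the GC content of your X and autosomes. Then make several libraries from identified females, preferably unmated, matching the juveniles' DNA input, polymerase, cycle number, platform and mapping filters. Call their mean ratio b.

Divide each juvenile's ratio by b. Females should cluster near 1 and males near 0.5, so your 0.75 cutoff belongs on this corrected scale. If b were 0.70, the raw clusters would sit at 0.70 and 0.35. Confirm that each call holds across X scaffolds and GC bins.

Evidence for this bias is limited and differs between labs, so let your own females show whether you have it.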